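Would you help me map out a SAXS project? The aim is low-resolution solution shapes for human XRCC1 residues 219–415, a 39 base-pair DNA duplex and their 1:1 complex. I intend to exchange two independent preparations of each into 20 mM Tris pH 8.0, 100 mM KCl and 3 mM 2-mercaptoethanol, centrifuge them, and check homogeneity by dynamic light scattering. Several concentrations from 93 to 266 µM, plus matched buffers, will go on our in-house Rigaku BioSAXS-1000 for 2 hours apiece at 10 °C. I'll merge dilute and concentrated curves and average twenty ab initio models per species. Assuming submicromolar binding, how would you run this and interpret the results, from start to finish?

I first wonder whether two hours of exposure could damage the samples. A laboratory source delivers orders of magnitude less flux than a synchrotron, and Tris and mercaptoethanol scavenge radicals, so at 10 °C I expect little damage. Comparing early and late frames will confirm that.

Next I consider concentration. At roughly 22 kDa for the protein and 24 kDa for the DNA, I get about 2–6 mg/mL for each and 4–12 mg/mL for the complex. DNA repulsion may depress the lowest angles, but 100 mM KCl and the dilution series address that. Even a 1 µM dissociation constant leaves about 90% bound at 93 µM, so dissociation should be minor.

I also expect some flexibility, because this fragment includes linker sequence beside its BRCT domain. That makes its envelope an average over conformations, but still informative about overall size and elongation.

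I would therefore go ahead as planned. I'd anneal the duplex, measure both concentrations carefully, mix 1:1, dialyse, and keep the dialysate for blanks. After centrifugation and light scattering, I'd collect each exposure as successive frames, average the stable ones and subtract buffer. I'd check Guinier linearity and radius of gyration across concentrations, then merge dilute low-angle data with concentrated high-angle data, extrapolating to zero concentration if needed. Next I'd calculate distance distributions and Kratky plots, and check for masses near 22, 24 and 46 kDa, allowing for DNA's roughly doubled contrast. The duplex should look like a rod about 130 Å long and 20 Å wide. Finally, I'd align and average the twenty models, compare preparations, and use multiphase modelling such as MONSA for the complex. I'd read the results as overall shapes and the protein's approximate position along the DNA, without inferring residue contacts.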